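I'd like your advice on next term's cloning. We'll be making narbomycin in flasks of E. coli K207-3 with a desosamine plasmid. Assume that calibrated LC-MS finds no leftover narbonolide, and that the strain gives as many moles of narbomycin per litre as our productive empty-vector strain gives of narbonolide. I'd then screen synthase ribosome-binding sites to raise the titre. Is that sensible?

Yes, run the screen. Full conversion is misleading when adding the desosamine genes has pushed molar output far below that of a strain making only the aglycone. In that situation, deleting host pathways that share the TDP-sugar precursor comes first.

Your premise is that the two strains produce equally well, mole for mole, so the sugar genes have cost you nothing to win back. With all the narbonolide being converted, further gains depend on making more of it. Build the synthase variants in your present host and rank them by absolute narbomycin titre.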